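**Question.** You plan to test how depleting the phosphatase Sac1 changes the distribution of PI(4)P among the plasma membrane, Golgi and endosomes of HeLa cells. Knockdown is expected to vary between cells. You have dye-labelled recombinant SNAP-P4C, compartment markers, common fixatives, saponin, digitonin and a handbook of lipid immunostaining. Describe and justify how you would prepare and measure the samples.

**Model answer.** The available guidance concerns a different class of reagent from the one supplied. Such guidance mixes facts about the target with the shortcomings of the original tool, and the latter need not transfer.

Immunostaining practice would assign digitonin to the Golgi and saponin to the plasma membrane. With uneven knockdown, this would compare pools from cells depleted to different degrees, obscuring how the pools change together.

That division is unnecessary for SNAP-P4C, which labels all three compartments in one cell. This is an empirical, largely qualitative finding with no established mechanism, so the recipe should be followed in full.

Fix for 20 minutes with prewarmed 4% paraformaldehyde and 0.2% glutaraldehyde, and quench with 50 mM ammonium chloride. On ice, block, permeabilize and stain together for 45–60 minutes in PIPES buffer containing 5% BSA, 0.5% saponin and 500 nM probe. Wash cold and post-fix with 2% paraformaldehyde. Outline all three compartments using markers, subtract background, and compare within-cell intensity ratios between knockdown and control, treating them as relative measures.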